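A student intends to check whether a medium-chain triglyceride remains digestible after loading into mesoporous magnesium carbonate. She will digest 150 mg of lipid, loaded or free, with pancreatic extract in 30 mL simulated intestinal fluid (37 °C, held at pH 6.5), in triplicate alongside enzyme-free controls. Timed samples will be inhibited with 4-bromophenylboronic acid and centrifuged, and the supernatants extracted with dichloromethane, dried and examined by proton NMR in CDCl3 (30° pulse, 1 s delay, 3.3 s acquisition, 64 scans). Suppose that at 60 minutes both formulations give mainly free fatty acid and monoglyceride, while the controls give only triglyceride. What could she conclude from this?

The spectra describe the lipid that reaches the NMR tube, so the question is whether the procedure could make largely intact triglyceride look digested.

The acquisition is unlikely to do so. Pulses are 4.3 s apart, and with a 30° flip and proton relaxation times of roughly 1 to 3 s, saturation costs only about 4% or less. Dichloromethane recovers triglyceride very well, whereas medium-chain fatty acids are partly ionized at pH 6.5 and may stay in the water or be partly lost on drying. The boronic acid inhibitor can also esterify the diol of a 1-monoglyceride and shift its signals. These effects would mostly understate the products, whereas a false result would require a severalfold bias in their favour.

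The carrier is chemically active too. Magnesium carbonate consumes acid and releases magnesium, which can move some fatty acid into the pellet as soaps, again understating digestion. Its alkalinity might hydrolyse esters, but the loaded enzyme-free control contains only triglyceride, which rules out appreciable hydrolysis by the carrier or the work-up.

Centrifugation could hide undigested oil in sedimented particles. However, the loaded control shows that triglyceride reaches the supernatant even without enzyme, and the carbonate tends to dissolve at pH 6.5, opening its pores further. Some retention is possible and would affect a percentage yield, but it could not create the products observed.

She can conclude that the triglyceride remains digestible by pancreatic lipase after loading, and that the recovered lipid is mostly hydrolysed by 60 minutes, as it is with free oil. This time point alone does not establish equal rates or digestion of the entire dose. Those claims would need the earlier samples and a mass balance, using an internal standard and acidified extracts of both supernatant and pellet.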